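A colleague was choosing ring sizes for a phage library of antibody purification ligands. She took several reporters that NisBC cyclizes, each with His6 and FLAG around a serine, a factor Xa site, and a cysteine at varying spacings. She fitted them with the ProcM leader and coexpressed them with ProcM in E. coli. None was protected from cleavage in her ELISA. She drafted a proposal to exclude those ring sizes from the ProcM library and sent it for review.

Excluding these sizes could throw away rings that ProcM can make. Every reporter shared FLAG, and a synthetase must accommodate the tags along with the rest of the core. FLAG can be compatible with NisBC and still leave ProcM with no cyclic product, regardless of the matching leader. The proposal should wait for the following work, of which the tag exchange matters most.

1. Examine everything after the leader, linkers included, for concentrated charge near the ring. Acidic FLAG is the clear suspect.
2. Rebuild the reporters with His6 and the more neutral HA, leaving the spacings alone. Run the originals beside them.
3. Capture through one tag and detect the other. Percent resistance equals 100 times the signal after digestion divided by the signal after mock digestion.
4. Define background by leaving out ProcM and by mutating the serine and cysteine individually to alanine. Include a threonine in place of the serine as well. Its dehydrated form closes less readily on its own, so lower but lasting resistance points to enzymatic closure.
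5. If the retagged reporters remain at background, verify ProcM on a natural substrate and check for dehydration, which subtracts 18 Da per site. Use fragmentation to establish rings, since closure causes no mass shift. Only then consider changing the spacings.
6. Retest successful designs on phage, joining the precursor through a linker to the C-terminus of pIII. That end remains in the cytoplasm with the enzyme before assembly. Conventional Sec-exported N-terminal fusions can be expected to lack protection, probably because export is too fast or rejects cyclic peptides.

The case for HA rests on little evidence. Charge has not been isolated as the cause, the affected step could be dehydration or cyclization, and FLAG might be acceptable farther from the ring. Her paired constructs will show whether the tag matters in these designs.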